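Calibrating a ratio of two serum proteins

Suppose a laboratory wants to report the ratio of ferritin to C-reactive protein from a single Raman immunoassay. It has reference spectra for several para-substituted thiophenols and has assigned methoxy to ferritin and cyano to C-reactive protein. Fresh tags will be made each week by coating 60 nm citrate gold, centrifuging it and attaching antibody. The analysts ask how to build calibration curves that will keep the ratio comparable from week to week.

The calibration depends on recovering a consistent amount of dispersed tag, so the methoxy reporter should be replaced first. Expect it to cost most of the colloid during centrifugation. The ferritin signal would then depend on how much tag happened to survive, and curve fitting cannot restore the lost sensitivity.

The reason is electrostatic. Thiols displace the citrate that keeps gold negatively charged. Electron acceptors preserve more of the charge, while polar donors such as methoxy allow aggregation. Shortlist reporters with strongly positive Hammett σp values, and select by spectrum within that shortlist. Here, keep cyano (0.66, 2225 cm⁻¹) and exchange methoxy (−0.27) for nitro (0.78, 1336 cm⁻¹).

Because σp is only a ranking guide, inspect every batch after spinning and resuspension. It should be red, match an identically treated uncoated sample near 539 nm, and have a zeta potential close to that sample's, about −50 mV. Then attach the antibodies, run standards for both proteins with that week's tags, convert each band intensity to concentration, and divide.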